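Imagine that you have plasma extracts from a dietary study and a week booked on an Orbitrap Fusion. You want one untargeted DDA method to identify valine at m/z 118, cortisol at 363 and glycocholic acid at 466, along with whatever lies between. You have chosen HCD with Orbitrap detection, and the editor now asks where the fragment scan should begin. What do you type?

Multiply your proposed first mass by five before you accept it. That is roughly where this instrument's useful fragment range ends, even though you may have learned a factor of fifteen. Type 50, as you would on a Q Exactive, and you get about 250. Valine is comfortable, but the large water-loss fragments of glycocholic acid fade, and its spectrum looks as though you hit it too hard.

So type 85, which takes you to about 425. You pay by losing valine's fragment at 72, and you buy that back with a second scan from 50 for precursors under 250. Should you need a much heavier fragment, divide its m/z by five and try starting there.

Now, five is an approximation from sparse evidence, and some labs see different behavior. Spend your first morning running those three standards from 50, 70, 85 and 100 without touching energy or filling. Watch the absolute heights of the heavy peaks, and take the lowest start that preserves them. Collision energy comes afterward.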